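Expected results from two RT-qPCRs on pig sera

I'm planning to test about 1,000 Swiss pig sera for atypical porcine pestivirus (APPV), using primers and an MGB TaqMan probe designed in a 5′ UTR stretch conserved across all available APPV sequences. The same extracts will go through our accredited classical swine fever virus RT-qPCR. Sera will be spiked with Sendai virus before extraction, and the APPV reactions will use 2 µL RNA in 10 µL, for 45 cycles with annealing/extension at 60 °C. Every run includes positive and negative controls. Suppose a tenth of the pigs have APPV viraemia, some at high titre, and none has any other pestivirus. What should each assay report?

The first thing to weigh is whether the classical swine fever virus (CSFV) assay could see APPV, since both are pestiviruses and CSFV assays commonly target the 5′ UTR too. Your negative controls wouldn't reveal this, because they lack the abundant related RNA found in a high-titre serum. A false signal, though, needs both primers to extend and the probe to bind the product. APPV is very distant from the classical pestiviruses, even in this region, and generally escapes even broad pan-pestivirus primers. An assay built to distinguish CSFV from its much closer ruminant relatives is very unlikely to detect it, even at high titre.

The other difference is between your controls and Swiss field virus. The positive control shows that a known sequence amplifies, and Sendai shows that extraction worked without serious inhibition, but neither would expose a mismatch under the short MGB probe. To lower your prevalence appreciably, a common local lineage would need a disruptive change in a stretch conserved across all known sequences. That is possible for an occasional strain, but unlikely for most. Likewise, 2 µL of RNA could miss sera near the detection limit, but is ample for moderate or high viraemia.

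I would expect the APPV assay to report about 100 positives, perhaps slightly fewer, with early Cq values for high-titre sera and the remaining 900 or so negative. The CSFV assay should be negative throughout, including the strongest APPV samples, and Sendai should fall within its usual range in valid extracts. Repeat isolated very late APPV signals, particularly beside strong positives. Any reproducible CSFV signal would need your normal confirmatory procedure and shouldn't be written off as APPV cross-reaction.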